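A hasty reader of a micrograph would assign a protein to caveolae, small pits in the cell membrane, because their signals overlap. Yet the protein may sit on the rim of a clathrin-coated pit next door. Labelling clathrin in a third colour shows whether the association holds away from that neighbour.

Colony counts from ground-up lymph nodes invite a similar mistake. Bacteria caught in the capsule and attached vessels are counted as having entered the immune tissue, and stained sections are needed to place them. Both methods merge adjacent compartments and credit everything to one.

**Exercise**

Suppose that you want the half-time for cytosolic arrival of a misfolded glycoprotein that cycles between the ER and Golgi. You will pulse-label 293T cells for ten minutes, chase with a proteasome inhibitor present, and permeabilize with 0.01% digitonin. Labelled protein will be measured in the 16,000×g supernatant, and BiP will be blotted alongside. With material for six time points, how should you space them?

**Solution**

The schedule depends on what the supernatant represents, and it too merges compartments. Cytosol corresponds to the caveola or immune tissue, and small transport vesicles to the clathrin pit or capsule. Labelled cargo entering those vesicles will register as arrival without having crossed a membrane. You could end up placing your time points around ER export.

BiP cannot serve as your third colour, because it largely remains in the ER. Even without BiP, the supernatant gives only an upper bound on free protein extracted.

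Run a widely spaced pilot first. Centrifuge each supernatant at 100,000×g for 30 minutes at 4°C, and verify removal of the vesicle marker ERGIC-53. Expose aliquots of both supernatants to 0.3 mg/ml trypsin for an hour at 4°C, using Triton X-100 only in a digestibility control. Then place your six points across the rise and plateau of the cleared, trypsin-sensitive signal.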